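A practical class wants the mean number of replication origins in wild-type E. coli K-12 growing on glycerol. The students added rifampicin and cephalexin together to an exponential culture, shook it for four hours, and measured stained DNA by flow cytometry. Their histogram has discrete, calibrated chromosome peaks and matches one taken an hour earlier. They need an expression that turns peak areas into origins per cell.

A cell with n origins ends with n chromosomes if it finishes its forks without initiating or dividing. Averaging over cells gives Σ n·f(n), where f(n) is the fraction with n chromosomes.

Chloramphenicol would add a positive term, because initiation can continue after translation stops, even when the final peaks are clean. Reports of that excess vary, so anyone using chloramphenicol should check against rifampicin on a split culture.

This class already used rifampicin, the better reference, with division blocked and replication complete. They can apply the sum directly, without correction.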